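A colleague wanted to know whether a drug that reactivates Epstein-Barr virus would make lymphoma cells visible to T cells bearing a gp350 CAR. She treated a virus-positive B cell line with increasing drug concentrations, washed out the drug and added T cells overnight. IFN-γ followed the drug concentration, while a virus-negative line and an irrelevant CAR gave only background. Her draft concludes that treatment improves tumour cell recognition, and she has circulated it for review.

The conclusion goes beyond the data. Reactivation can release virions bearing gp350, and release continues after the wash. If those particles trigger the CAR, stronger reactivation would give more IFN-γ even if the tumour cells were ignored. Both of her controls would still be negative.

The essential addition is a plate without lymphoma cells. She should measure viral genomes in DNase-treated supernatant by qPCR at each drug concentration, then expose 50,000 T cells per well to purified virions covering that range, including zero. Cytokines should be read at 24 hours from gp350-CAR, irrelevant-CAR and non-transduced cells, with anti-CD3/CD28 confirming responsiveness. Activation of the gp350 CAR alone would show that particles suffice, which cannot be assumed for this receptor. That signal should not be subtracted as background, since the two stimuli may interact.

To keep her conclusion, she also needs gp350 staining on unpermeabilised tumour cells and CAR-specific lysis above the death caused by treatment alone. Meanwhile, the draft should say that the response may come from cellular gp350, virion gp350 or both.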